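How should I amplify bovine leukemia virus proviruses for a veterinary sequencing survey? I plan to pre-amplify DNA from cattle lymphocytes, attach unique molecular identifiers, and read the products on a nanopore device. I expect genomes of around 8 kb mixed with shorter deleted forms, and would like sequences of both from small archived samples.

Don't spend your archive on size fractionation yet. For tagged HIV-1 proviruses, four ten-cycle rounds with bead cleanups give sufficient DNA and keep bands from 700 bp to 10 kb. Your target differs, so divide a tagged sample containing known long and short templates. Give half four rounds, with ten-minute extensions, 1.0× bead cleanups and a third of each eluate carried into fresh mix. Give the rest 40 uninterrupted cycles. Compare yields and bands, and adopt the simplest schedule that gives enough DNA with long products. If neither does, try limiting dilution first.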